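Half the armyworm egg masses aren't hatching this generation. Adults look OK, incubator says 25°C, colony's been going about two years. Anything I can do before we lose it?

My best bet after two years is inbreeding, causing poor mating or fertility, though dry eggs are quicker to fix. Request fresh stock today, then examine the failed masses under a microscope.

- If the eggs never develop, dissect ten spent females for spermatophores. If these are missing, use larger cages, fresh 10% honey water and properly dark nights. If present, suspect infertility and outcross.
- If eggs shrivel or larvae die inside, aim for 70% humidity and check the temperature with an independent logger. Heat spikes can also sterilise males.
- If larvae also grow slowly or die, check for microsporidia and restart from clean pairs.

Meanwhile, rear larvae from as many hatching masses as possible, keep a backup in another incubator and quarantine newcomers for a generation.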